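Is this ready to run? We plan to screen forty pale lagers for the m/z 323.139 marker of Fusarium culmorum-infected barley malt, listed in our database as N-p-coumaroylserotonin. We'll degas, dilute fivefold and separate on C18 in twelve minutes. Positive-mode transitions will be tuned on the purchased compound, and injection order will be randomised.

Best answer: Not yet. The link between your marker and that bottle is a position on one scale. Whenever different things can occupy the same position, whatever turns up there tends to receive the expected name. People selecting self-cleaving DNA meet this when salt lets intact strands fold and run alongside the cut product on a gel, so that folding gets scored as catalysis.

Your scale is precursor mass, which stays the same if an oxygen sits on the other side of the amide bond. Tune on the wrong isomer and you could pass infected batches as clean.

In this kind of beer, the marker isn't coumaroylserotonin, although it rises with serotonin and has a broadly similar spectrum. It gives cinnamoyl at m/z 131.050 instead of coumaroyl at 147.044, so the extra oxygen is on the amine half.

Start with 323.1 → 131.05, try 103.05 and 77.04 as qualifiers, and optimise collision energies on an infected-beer extract. Keep 323.1 → 147.04 during development and spike in your standard, which should appear as a separate peak. Before screening, confirm that your transitions coelute with the original feature and are elevated over uninfected beer.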